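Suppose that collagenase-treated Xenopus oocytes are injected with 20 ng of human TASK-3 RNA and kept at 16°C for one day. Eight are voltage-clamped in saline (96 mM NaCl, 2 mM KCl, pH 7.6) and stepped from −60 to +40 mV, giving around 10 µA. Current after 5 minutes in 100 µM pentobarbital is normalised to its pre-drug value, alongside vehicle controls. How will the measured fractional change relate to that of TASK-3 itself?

The clamp records all current crossing the membrane, so the oocyte's own channels and any leak from the injection are included with TASK-3. Whether that matters depends on their share of the total. A healthy oocyte typically passes roughly 0.1 to 0.3 µA at +40 mV in this saline, which is about 1 to 3% of the 10 µA recorded. A leak large enough to supply several microamps would be obvious as a large inward holding current at −60 mV and a depolarised resting potential, whereas TASK-3 drives the cell towards the potassium equilibrium potential. A day is also enough for 20 ng of RNA to give strong expression.

For scale, if 0.2 µA were drug-insensitive background, a true 30% inhibition would read as 29.4%. Even complete block of that background would shift the result by only about two percentage points. The vehicle controls account for drift over the five minutes.

The measured fractional change will therefore closely match the effect of 100 µM pentobarbital on TASK-3 itself under these conditions.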